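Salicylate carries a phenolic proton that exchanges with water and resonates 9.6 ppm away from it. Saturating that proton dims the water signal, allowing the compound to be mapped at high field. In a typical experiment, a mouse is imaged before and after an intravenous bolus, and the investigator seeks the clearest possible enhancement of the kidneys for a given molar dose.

The detected molecule is not necessarily the best one to inject. Aspirin gives no such signal until hydrolyzed, but conversion takes only minutes, so delivery can apparently outweigh activation. Its DL-lysine salt enhances mouse kidneys faster than sodium salicylate, and about threefold more. Because support for this figure is limited, compare both in vivo. After confirming tolerability, give 100 µL of fresh 300 mM solution and image for 60–70 minutes. Compute one minus the ratio of saturated to unsaturated signal, subtract baseline, and compare at 30–40 minutes, when both agents peak.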